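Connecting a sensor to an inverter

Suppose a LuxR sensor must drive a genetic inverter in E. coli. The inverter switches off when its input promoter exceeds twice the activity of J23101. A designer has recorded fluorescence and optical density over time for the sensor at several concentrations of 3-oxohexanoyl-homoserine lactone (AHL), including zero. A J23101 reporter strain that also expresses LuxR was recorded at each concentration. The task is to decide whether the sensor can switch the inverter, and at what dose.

The threshold refers to J23101 at its ordinary strength, so the sensor must be measured against a reference that never contains both LuxR and AHL. Together, these can repress J23101, modestly between 10 nM and 1 μM and severalfold near 20 μM.

Dividing by the reference at each matching dose inflates the result by 1/(1 − r), where r is the fraction of activity lost. If the reference were halved, a sensor with a true output of 1.2 would appear to deliver 2.4. It would pass on paper and fail to switch the inverter. The following procedure avoids that error.

1. Match the constructs. Use the same backbone, reporter, ribosome binding site and promoter–reporter junction. Preferably retain the same LuxR cassette in the same position, since its burden can roughly halve output from a medium-copy plasmid.
2. Give the reference solvent alone. Where AHL cannot be excluded, remove LuxR from the reference and measure the cassette's burden separately.
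3. Subtract background from fluorescence F and optical density OD. Average S = (dF/dt)/OD across exponential growth.
4. Calculate Relative Promoter Units as S(sensor at each dose)/S(reference without activated LuxR). Hold the denominator fixed and state its LuxR and AHL status.
5. Select the lowest dose that comfortably exceeds 2. If none does, the sensor needs strengthening.

The repression has been documented only under narrow conditions, and its mechanism is unknown, so no standard correction factor applies. To measure it locally, test J23101 with neither component, each alone, and both, alongside PlacIQ controls. For the LuxR strain, r = 1 − S(with AHL)/S(without AHL). Specific repression requires both components and leaves PlacIQ steady, whereas a decline in both promoters suggests a global effect. Normal growth does not exclude repression. Also check any J23101, J23102 or J23104 within the circuit, including one driving luxR.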